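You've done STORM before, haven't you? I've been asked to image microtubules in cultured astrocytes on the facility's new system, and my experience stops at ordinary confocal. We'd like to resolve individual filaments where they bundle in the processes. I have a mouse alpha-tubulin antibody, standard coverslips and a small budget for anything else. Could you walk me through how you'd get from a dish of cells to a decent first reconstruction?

I haven't run it myself, but the standard starting point is dSTORM with your primary and an Alexa Fluor 647 anti-mouse secondary. Spend your budget on that dye, which blinks reliably, EM-grade glutaraldehyde and imaging buffer, which the facility may share.

- Plate sparsely on clean, poly-lysine-coated #1.5 coverslips that fit the facility's holder.
- Extract for 60 seconds in 0.25% Triton with 0.3% glutaraldehyde, then fix for 10 minutes in 2% glutaraldehyde. Make both in 80 mM PIPES, 5 mM EGTA and 2 mM magnesium chloride, pH 6.8, at 37°C, because cold depolymerises microtubules.
- Quench autofluorescence with fresh 0.1% sodium borohydride in PBS for seven minutes, wash, and block for an hour in 3% BSA with 0.1% Triton.
- Apply primary overnight at 4°C, at about twice your confocal concentration, then secondary at 1:300 for an hour, washing well after each. Check by confocal that the filaments are bright and continuous.
- Mount in fresh buffer containing 50 mM Tris pH 8, 10 mM NaCl, 10% glucose, 50 mM cysteamine (MEA), 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Seal without bubbles and replace after about two hours.
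- Let the sample settle for 15 minutes, engage focus lock, and use TIRF or inclined illumination. Raise the 640 nm laser until you see separate blinks, then collect 30,000 to 50,000 frames at 10 to 20 ms, adding a little 405 nm light as blinking thins out.
- Reconstruct in ThunderSTORM, a free Fiji plugin, with the correct camera calibration and drift correction.

Start on isolated microtubules at a flat cell edge, which should look about 60 nm wide. Poor blinking usually means tired buffer, while smeared bundles suggest overlapping blinks, so reduce the 405.

The tightest bundles may still merge because antibodies add thickness. For those, try a labelled tubulin nanobody, or 3D acquisition if the filaments lie above one another.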